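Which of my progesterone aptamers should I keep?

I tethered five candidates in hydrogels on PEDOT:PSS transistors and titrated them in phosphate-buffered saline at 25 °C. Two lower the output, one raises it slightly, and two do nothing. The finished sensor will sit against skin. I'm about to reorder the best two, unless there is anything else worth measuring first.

Keep all five until you have tested them warm. Progesterone brings no charge, so your signal comes from the DNA rearranging. Compaction lowers the output, extension raises it, and an aptamer already in its binding shape gives nothing. Temperature changes that starting shape, so your best two could go quiet or reverse on skin, while the flat ones could start responding.

Repeat the titrations at 18, 21, 25, 30, 35 and 37 °C, and include your actual wearing temperature and fluid. Let each baseline settle, then allow about 15 minutes per ascending dose. Use triplicates and a nonbinding strand, and compare amplitudes only within a device.

At each temperature, fit output change against concentration as S = Smax·c/(K + c), letting Smax take either sign. Choose a candidate with a reproducible dose response throughout the skin's temperature range, whether upward or downward, and use the parameters measured there. Discard one as unresponsive only if it is flat at every usable temperature. Even then, it would take something like titration calorimetry to say whether it binds.

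Evidence for reversal is narrow and comes from cortisol aptamers, so let your own titrations decide.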